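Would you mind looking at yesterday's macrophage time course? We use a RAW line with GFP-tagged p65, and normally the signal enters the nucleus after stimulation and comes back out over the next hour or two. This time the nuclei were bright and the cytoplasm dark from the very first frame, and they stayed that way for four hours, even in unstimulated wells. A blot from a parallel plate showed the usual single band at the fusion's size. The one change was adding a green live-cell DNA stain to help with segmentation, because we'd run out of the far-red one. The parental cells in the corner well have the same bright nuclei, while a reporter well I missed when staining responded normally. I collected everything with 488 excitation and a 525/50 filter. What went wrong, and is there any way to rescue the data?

The green DNA stain almost certainly swamped the GFP, since both show up with 488 excitation and a 525/50 filter. Your bright parental nuclei and normally responding unstained well confirm it.

The stained wells probably can't be rescued, because one channel can't be unmixed and dye uptake varies too much to subtract. If the raw images retain cytoplasmic signal above parental levels, look for a dip after stimulation, but treat it as qualitative. The unstained well is still usable.

For the repeat:

- Use fresh cells, as the dye may not wash out.
- Restock the far-red stain, or use Hoechst 33342 at about 50 to 100 ng/mL with minimal violet or UV exposure.
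- Check stained parental cells in the GFP channel before stimulating.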